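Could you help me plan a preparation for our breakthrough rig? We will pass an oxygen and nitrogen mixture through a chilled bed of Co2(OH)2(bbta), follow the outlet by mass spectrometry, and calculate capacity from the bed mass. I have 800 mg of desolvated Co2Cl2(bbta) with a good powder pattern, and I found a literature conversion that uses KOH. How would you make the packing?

I would switch to ammonia. KOH can leave substantial Co(OH)2 in your packing, and that dead weight would lower the calculated capacity. Ammonia keeps hydroxide dilute while continually replenishing it.

Give your powder three successive 24-hour treatments at room temperature, each in a fresh 800 mL of 1 M aqueous ammonia. Then soak it in water for three days, changing it daily, rinse with methanol, and evacuate at 160 °C for 12 hours.

Not every group sees the same outcome, so check diffraction, chlorine and CHN results before packing under nitrogen.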